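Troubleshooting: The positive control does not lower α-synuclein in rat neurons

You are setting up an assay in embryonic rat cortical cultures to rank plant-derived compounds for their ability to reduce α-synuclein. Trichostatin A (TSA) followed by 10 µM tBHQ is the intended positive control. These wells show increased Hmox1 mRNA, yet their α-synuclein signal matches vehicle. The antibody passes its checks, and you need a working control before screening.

An Nrf2 activator can induce protective genes and injure a neuron at the same time, and Hmox1 induction will not distinguish that state from clean activation. In mouse cortical neurons, tBHQ triggers the stress gene Jun independently of Nrf2 from around 10 µM and starts to kill cells. Its oxidative stress may promote enough aggregation to offset Nrf2, though this has not been proved. Raising the dose is a poor remedy, because 50 µM depletes glutathione.

The main fix is to reselect the activator.

1. Set up rat astrocytes and astrocyte-free rat neurons in separate wells.
2. Expose both for 8 hours to vehicle, CDDO-TFEA at 5, 50 and 250 nM, or tBHQ at 1, 10 and 50 µM.
3. Quantify Srxn1 by qPCR in the astrocytes. Neurons that repress Nrf2 cannot provide this measure.
4. Quantify Jun in the neurons, and score parallel wells for survival at 24–48 hours.
5. Plot Jun against Srxn1 and compare compounds at the same Srxn1 value. Adopt an effective dose with no Jun increase or cell loss. Expect 250 nM CDDO-TFEA to activate about as strongly as 50 µM tBHQ without those harms. It remains an electrophile, and this window comes from mouse cells, so rely on your rat titration.

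Then validate the new control.

6. Treat with 1 µM TSA for 8 hours and the adopted activator for 24 hours. TSA should raise Nrf2 mRNA, and the pair should induce Hmox1 and Nqo1.
7. Require α-synuclein to fall with the pair, but not with either drug alone or after Nrf2 knockout.
8. Check fibril-seeded cultures. A rough halving of aggregate staining is a reasonable guide, with lower phospho-Ser129 and Triton-insoluble protein and intact monomer and synaptic pools.

Apply the same reasoning to the plant compounds. If one raises Jun and leaves α-synuclein flat, that result does not show that Nrf2 activation is ineffective.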